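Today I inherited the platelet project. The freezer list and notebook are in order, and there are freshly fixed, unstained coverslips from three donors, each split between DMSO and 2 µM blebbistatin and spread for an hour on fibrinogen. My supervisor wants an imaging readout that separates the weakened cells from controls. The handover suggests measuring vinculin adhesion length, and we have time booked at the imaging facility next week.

I doubt length will separate them, however sharp the images. At this dose, enough myosin should still work to build normal-looking structures. What should loosen is their internal packing, so I'll keep length as a control.

For vinculin I need STORM with Alexa Fluor 647, then DBSCAN within adhesions. I'll try 17 nm and 15 points, check that against precision and background in the DMSO samples, and lock it. I want each cluster's area and its localisations divided by that area. Bigger, sparser clusters would fit weakening.

Other coverslips go to STED. I'll take perpendicular phalloidin profiles and divide background-subtracted integrated intensity by full width at half maximum. I'll also get median myosin IIA cluster intensity using one threshold. Both ought to drop.

Uneven staining could mimic all this, so each donor's pair gets processed together, with matching acquisition and blinking correction. I'll pick regions blind in about thirty cells per condition and compare by donor.

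The evidence is slim, so I'll treat this as a pilot and request micropost measurements to check force.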